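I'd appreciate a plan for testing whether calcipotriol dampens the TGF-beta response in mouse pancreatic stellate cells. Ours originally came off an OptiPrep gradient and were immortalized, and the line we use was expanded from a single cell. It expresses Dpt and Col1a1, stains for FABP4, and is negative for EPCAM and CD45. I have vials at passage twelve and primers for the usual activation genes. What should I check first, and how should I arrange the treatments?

Routine cell line checks will do. Extra purification matters for primary gradient isolates, in which mesothelium from the organ's surface can accompany the stellate cells and escape the standard stains. Your line descends from one cell, so no second population was carried over from the gradient, and its Dpt expression supports a fibroblast identity. You have nothing to sort away.

Thaw a vial, test for mycoplasma, and keep the work within a narrow range of passages. Seed equal numbers of cells into four conditions: vehicle, calcipotriol, TGF-beta, and both agents. Match the serum and solvent concentrations throughout.

Harvest RNA after about 24 hours and measure Acta2 and Col1a1 against two stable reference genes. Check viability in parallel wells so that toxicity is not mistaken for suppression. Repeat on at least three separate days, then analyze the delta Ct values with day as a block, testing whether calcipotriol shrinks the TGF-beta effect. Describe the outcome as the response of this line, since immortalized cells can behave differently from primary ones.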